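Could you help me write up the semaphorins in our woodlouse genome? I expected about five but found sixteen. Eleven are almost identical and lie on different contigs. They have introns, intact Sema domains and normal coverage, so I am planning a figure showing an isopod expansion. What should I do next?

Annotations count a gene carried by a large integrated virus once per insertion, introns and domains included. So first identify what repeats around your eleven copies. Align their flanks, extend any shared sequence into a full consensus, and search it for viral polymerase, capsid and envelope genes. Divide its total nonoverlapping matched length in the assembly by its own length. If that approaches eleven, suspect one passenger gene, and confirm each copy's position. Report viral copies separately, and draw the expansion only if nonallelic host copies still support it.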